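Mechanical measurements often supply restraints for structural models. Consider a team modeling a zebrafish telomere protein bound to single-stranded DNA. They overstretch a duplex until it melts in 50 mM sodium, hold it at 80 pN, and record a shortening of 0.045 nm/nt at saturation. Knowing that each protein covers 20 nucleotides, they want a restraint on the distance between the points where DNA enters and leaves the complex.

A restraint must reflect the path of a single strand. Multiplication suggests that each protein absorbs 0.9 nm, but a melted tether usually retains its slack complement. Protein that joins the strands spreads the tension over both, and their elastic recoil could be built into the model as a nonexistent bend.

The recoil for complete coupling is x(F) − x(F/2), where

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

The parameters should be fitted to bare single strands in the working buffer. Typical contour length, persistence length and stretch modulus are L = 0.565 nm/nt, p = 0.72 nm and S = 800 pN, with kT = 4.11 pN·nm. These predict about 0.05 nm/nt, close enough to make coupling the leading explanation and disqualify this amplitude as a restraint.

Not every protein bridges strands, so a control is essential. Overstretch a construct nicked twice on one strand to release the intervening segment, verify the bare elasticity, and repeat under identical conditions at saturation. Then measure at lower forces, where compaction is less suppressed. Only these single-strand data should constrain the model.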